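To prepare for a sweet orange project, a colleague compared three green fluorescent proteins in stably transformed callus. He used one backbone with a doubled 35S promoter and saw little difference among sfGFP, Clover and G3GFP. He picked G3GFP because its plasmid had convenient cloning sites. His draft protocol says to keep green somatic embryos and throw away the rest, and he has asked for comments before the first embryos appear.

The discard rule depends on embryo brightness, which he has not measured. Variants that look alike in callus can separate during differentiation. Cotton embryos, for example, become pale with G3GFP but remain bright with sfGFP or Clover driven by the same doubled 35S promoter. Whether orange behaves that way needs testing, as G3GFP has been useful in other crops.

He should keep several independent lines of all three constructs and regenerate them together with an empty-vector control. He should image callus, embryos at equal stages and young organs without changing the settings. For each tissue, he should subtract the control signal and express each variant's brightness as a fraction of sfGFP's.

A fraction that shrinks consistently after differentiation casts suspicion on that variant. Dimming of all three calls for a look at the promoter or tissue. Until then, faint embryos should be kept and sampled for PCR and western blotting. Convenient cloning sites can break the tie among whichever proteins remain easy to see.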